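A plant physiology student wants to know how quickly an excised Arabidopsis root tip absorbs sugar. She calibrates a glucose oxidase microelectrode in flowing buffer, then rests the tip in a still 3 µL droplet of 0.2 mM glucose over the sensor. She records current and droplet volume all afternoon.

Why might calibrated current mislead her? The electrode detects enzyme-generated peroxide, which can accumulate without flow and conceal absorption.

How can she tell? She adds an enzyme-free electrode and runs rootless droplets. Negligible peroxide and accurate blanks justify direct calibration.

What if peroxide is substantial? She models both substances, fitting background-subtracted current times V/V0, the remaining volume fraction, to a·exp(−kP·t) + c·exp(−kt). A peroxide-only droplet supplies kP. Glucose depletion follows k, and removing the sensor's contribution, approximately slope/(Faraday's constant × V0), leaves the root's. She verifies this lightly tested model with a glucose assay.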